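More activated kinase, a worm geneticist would assume, means more signalling. But animals lacking rskn-1 have extra activated kinase at the bend of the gonad and behave in crosses as if they had less output. Possibly the lost protein both passes on the signal and damps it.

A breeder would similarly expect seed from thriving lettuce. Plants deep red with the RUBY pigment reporter can flower and make yellow pollen, yet prove nearly barren when selfed, apparently through male sterility. In each case, an encouraging observation precedes a requirement that goes unmet.

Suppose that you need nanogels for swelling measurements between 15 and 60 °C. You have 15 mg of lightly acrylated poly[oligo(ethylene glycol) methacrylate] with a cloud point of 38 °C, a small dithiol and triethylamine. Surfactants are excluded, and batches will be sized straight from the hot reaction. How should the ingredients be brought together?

A good diameter is the encouraging observation here, equivalent to the stain or the pollen. The outstanding requirement is thiol-acrylate bonding. Choosing a method by diameter could leave you with nothing to measure at 15 °C.

Which method works is a matter of chemical experience, so far limited to one copolymer. Heating in water gives aggregates that redissolve, whereas delivery from THF gives similarly sized, lasting gels, probably by enclosing the reagents as the particles form.

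1. Dissolve the polymer in 30 mL of THF with dithiol, at one thiol per acrylate, and catalytic triethylamine.
2. Immediately drip into 90 mL of vigorously stirred deionized water at 70 °C, vented in a hood.
3. Keep hot for two hours.
4. Cool a sample, and reject the batch if scattering drops to near background.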